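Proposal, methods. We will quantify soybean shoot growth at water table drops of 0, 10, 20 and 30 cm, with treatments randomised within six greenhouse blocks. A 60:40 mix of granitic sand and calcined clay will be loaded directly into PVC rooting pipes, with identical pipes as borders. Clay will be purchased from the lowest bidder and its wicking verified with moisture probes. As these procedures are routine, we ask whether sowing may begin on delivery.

Review. Greenhouse gradients in light and temperature would be the usual objection, but the randomised blocks deal with them adequately.

My concern is that the equipment is validated solely by physical performance. A component can meet its specification and still be bad for the organism. When it is used throughout an experiment, the damage appears in the baseline as well, where it easily passes for normal growth.

That applies twice here. Wick-watered soybean in this mix grows stunted and shallow-rooted in unlined PVC. The evidence comes from a single system and offers no explanation, but it is the system proposed. The zero-drop controls would be too small, and the response curve would describe drought in already compromised plants. In addition, the probes would pass a clay that conducts water well but leaves plants necrotic or dead before maturity.

I recommend two changes before sowing is approved. First, specify a polyethylene sleeve in every rooting pipe, regardless of the fact that no roots will be collected. It should be open below, so that the mix touches the mesh. The borders need sleeves as well, because stunted borders would shade the edge plants too little. Second, allow time to grow soybean to maturity in lined columns of the actual clay product, and make the bulk order conditional on survival and freedom from necrotic spots.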